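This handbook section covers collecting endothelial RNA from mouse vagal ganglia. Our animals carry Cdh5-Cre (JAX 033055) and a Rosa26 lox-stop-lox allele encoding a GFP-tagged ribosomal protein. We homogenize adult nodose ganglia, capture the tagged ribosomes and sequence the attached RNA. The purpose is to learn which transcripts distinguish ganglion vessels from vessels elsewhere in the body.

1. Assume the capture includes neuronal RNA. This driver recombines in nearly all nodose and lumbar dorsal root ganglion neurons, probably through brief embryonic activity.
2. Count GFP-positive neurons in NeuN- and CD31-stained nodose sections from several untreated adults, because the evidence is limited and alleles may differ.
3. Never substitute stellate ganglia for this check, because their sympathetic neurons are spared.
4. If neurons are tagged, change drivers before sequencing. Tie2-Cre spares dorsal root ganglion neurons, although it targets blood lineages and still needs checking in the nodose.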